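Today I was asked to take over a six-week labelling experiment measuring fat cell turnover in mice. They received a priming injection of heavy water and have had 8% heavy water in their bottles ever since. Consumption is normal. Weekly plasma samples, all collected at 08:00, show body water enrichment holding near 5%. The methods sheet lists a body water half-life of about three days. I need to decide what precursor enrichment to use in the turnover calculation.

Can a morning sample stand for the whole day? It cannot when something in the bottle is cleared within hours, because mice drink mainly at night and the level has plunged by afternoon. Here the label is body water itself, with a half-life of about 72 hours. Over twelve hours, 0.5^(12 ÷ 72) gives about 89% of the pool still in place. Enrichment will move even less than that suggests, since labelled and unlabelled water leave together. The morning values are representative, and I can use them as usual.

I will average each mouse's weekly measurements to get its own body water enrichment. From that I will calculate the enrichment expected in fully replaced DNA, using our standard relationship. The fraction of new cells is then the measured excess DNA enrichment divided by that fully replaced value. Assuming a steady population, the replacement rate is −ln(1 − fraction new) ÷ days of labelling.

The bottles stay at 8%, and the weekly collection stays at 08:00.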